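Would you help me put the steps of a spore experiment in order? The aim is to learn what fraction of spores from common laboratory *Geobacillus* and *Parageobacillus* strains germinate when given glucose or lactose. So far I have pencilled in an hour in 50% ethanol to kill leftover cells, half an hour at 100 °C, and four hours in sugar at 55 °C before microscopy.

Remove the 100 °C step. Ethanol already activates these spores, and heating them afterwards essentially abolishes germination in either sugar, so responsive strains would look unresponsive.

Wash the harvested spores once in water, hold them in 50% ethanol for 1 h at 25 °C, and wash four times in water, without Tween. Heat works comparably well, but reserve it for spores cleaned without ethanol. Since you want leftover cells killed, take the ethanol route, put the spores directly into your sugar incubation, and count the dark and grey ones as germinated.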